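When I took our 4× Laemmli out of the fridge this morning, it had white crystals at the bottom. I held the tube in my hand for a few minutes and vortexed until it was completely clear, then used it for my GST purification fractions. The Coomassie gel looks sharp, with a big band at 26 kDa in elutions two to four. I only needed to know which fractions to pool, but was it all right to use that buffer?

Yes, that was fine. The crystals were SDS, which comes out of solution in the cold, especially in a 4× stock. Warming and mixing until clear is the standard fix and restores the original concentration. It only matters if you pipette while crystals remain, since the liquid is then short of SDS.

Go ahead and pool elutions two to four. A 26 kDa band is right for GST alone, assuming that's what you were purifying. If you expected a fusion, it would suggest free GST, so look for the full-length band before pooling. The buffer wouldn't have caused that.

For next time, you can keep the buffer at room temperature without reducing agent and add DTT or mercaptoethanol just before use. If it already contains reductant, freeze small aliquots at −20°C and warm each until clear.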